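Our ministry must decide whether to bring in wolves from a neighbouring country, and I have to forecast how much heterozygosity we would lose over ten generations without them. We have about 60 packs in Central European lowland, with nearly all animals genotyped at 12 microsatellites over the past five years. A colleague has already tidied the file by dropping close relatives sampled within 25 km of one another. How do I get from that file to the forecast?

Go back to the complete file first, because your forecast depends on effective size (Ne), and that tidying may distort it. Removing more relatives ought to raise a sibship estimate. With near-complete sampling, though, using 25 km instead of 10 km can lower it by a third or more, exaggerating the case for translocation.

Set a first-degree relatedness threshold using pairs simulated from your allele frequencies. Remove one animal per related pair only within a home range, about 10-15 km, and run full-likelihood COLONY with the appropriate mating system. Rerun at 5 and 25 km, reporting sample sizes. The drop is not widely established, so see whether yours shows it, and use equally sized random subsamples to test whether sample size explains it.

Favour the distance that agrees with demographic Ne, in earlier periods too if possible. Without lifetime breeding records, your 60 packs provide the rough benchmark.

Then calculate the fraction lost as 1 − (1 − 1/(2Ne))^10, assuming isolation and constant size. An Ne of 60 implies about 8%, whereas an estimate 40% lower implies about 13%. Tell the ministry whether that gap would change its decision.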